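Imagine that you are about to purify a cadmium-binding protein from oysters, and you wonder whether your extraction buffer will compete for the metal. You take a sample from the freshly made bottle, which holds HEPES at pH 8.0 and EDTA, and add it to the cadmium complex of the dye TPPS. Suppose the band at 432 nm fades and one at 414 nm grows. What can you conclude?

If you call that reading unreliable because this is a protein project, you will throw out a perfectly good answer. Think about when this assay needs extra care. Protein in the sample can move the dye's maximum, possibly by binding the dye, and then released TPPS may go unnoticed. There isn't much evidence on that shift, but with protein samples we try 0.1% SDS and check the free dye's spectrum.

Now, what came out of our bottle? It was HEPES and EDTA. No tissue has gone in yet, so there is no protein to disturb anything, and detergent has no job to do.

Run it the usual way, with final concentrations of 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH at pH 8.0. Scan from 400 to 450 nm beside a water control. If that control stays at 432 nm while your sample moves to 414 nm, take the result at face value. Your buffer competes for cadmium, so leave out the EDTA if you want the protein to keep its metal.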